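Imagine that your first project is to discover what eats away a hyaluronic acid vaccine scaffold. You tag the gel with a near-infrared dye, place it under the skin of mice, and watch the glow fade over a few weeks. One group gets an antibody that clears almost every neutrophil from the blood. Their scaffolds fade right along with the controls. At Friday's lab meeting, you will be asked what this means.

Tell them that depletion made little difference and that you still don't know whether neutrophils matter. Why so cautious? The scaffold keeps calling in survivors, and a handful may make all the oxidant it takes. Stain explants for intracellular Ly6G, early and around the control half-life, and see how many got through.

Then take away what the cells do. Mice lacking gp91phox have neutrophils but no phagocyte oxidative burst. Compare them with normal mice of the same sex and background. A gel whose breakdown shrugs off depletion can sit almost intact in such animals.

Now try it from the other direction. Irradiate mice, transplant stem cells, and look inside scaffolds while the signal holds steady and again when it drops. Have neutrophils just arrived? Keep oxidized alginate as your control, since water should degrade it regardless of irradiation.

If both tests agree, you have support for a key role for functional neutrophils. You haven't excluded macrophages, and the evidence here is narrow. Pinning it down would take neutrophil-restricted deletion or rescue with normal neutrophils.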